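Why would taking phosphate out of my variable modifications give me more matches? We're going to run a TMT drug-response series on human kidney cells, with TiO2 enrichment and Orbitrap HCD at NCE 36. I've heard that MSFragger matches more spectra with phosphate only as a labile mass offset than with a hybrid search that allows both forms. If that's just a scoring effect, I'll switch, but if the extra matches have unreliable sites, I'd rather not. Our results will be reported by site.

Best answer: Nobody has established why. Much of the phosphate falls off at your energy, and labile searching helps more as energy rises, but that doesn't explain why hybrid trails. Intact-phosphate candidates may raise the score needed to pass the FDR filter. Or ordinary water loss may be scored as phosphate loss, in which case the extra matches could localize poorly.

With TMT, expect a few percent more matches than hybrid and very few extra peptides, so let the sites decide. Search a few runs with variable-to-offset phosphate splits of 3:0, 2:1, 1:2 and 0:3.

For 0:3, remove variable phosphate, enable labile mode and use offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y. Enable delta mass localization, set a fragment remainder of −18.01056 Da and keep neutral loss removal on. Filter to 1% FDR, then localize with PTMProphet in lability mode, without the phosphoric acid neutral loss.

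Count matches, peptides and confident sites, separating singly and multiply phosphorylated peptides. Switch if 0:3 leads without losing sites, and otherwise take the best of the other three.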